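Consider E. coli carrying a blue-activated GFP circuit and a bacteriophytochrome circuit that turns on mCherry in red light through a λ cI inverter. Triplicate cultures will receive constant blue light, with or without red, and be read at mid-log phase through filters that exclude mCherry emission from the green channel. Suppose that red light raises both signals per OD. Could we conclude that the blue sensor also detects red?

Bleed-through would be most readers' first thought, but the filters exclude it.

The comparison, however, changes an unseen regulator along with the light. In any inverting circuit, turning the output on means withdrawing a repressor. If that repressor was hindering something else, its withdrawal will look like activation.

In this case, the cultures without red are rich in cI, and red light depletes it. Higher GFP might therefore be relief from suppression, and blaming the blue sensor could prompt the replacement of a perfectly selective part.

The conclusion does not follow. A cI inverter can reduce expression from a circuit with no designed cI target when cI is high and its own output is off. Red then raises both reporters despite the extra protein load. Whether this reflects stray DNA binding or altered physiology is unknown.

To decide, repeat the experiment at the same intensities with the red sensor retained and the inverter removed. A blue sensor that detects red should still respond, whereas loss of the GFP increase implicates the inverter. Expect the control's mCherry response to be reversed and its maximum perhaps sevenfold lower, so do not treat it as matched for burden.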